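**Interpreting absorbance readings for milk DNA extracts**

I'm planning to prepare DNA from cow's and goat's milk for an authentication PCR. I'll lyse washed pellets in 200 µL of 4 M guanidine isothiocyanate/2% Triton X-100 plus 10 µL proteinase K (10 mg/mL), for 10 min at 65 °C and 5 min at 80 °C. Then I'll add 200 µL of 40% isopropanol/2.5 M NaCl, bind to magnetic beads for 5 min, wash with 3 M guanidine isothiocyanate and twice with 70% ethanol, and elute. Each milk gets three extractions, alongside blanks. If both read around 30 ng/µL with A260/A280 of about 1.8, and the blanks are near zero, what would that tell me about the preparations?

Let's follow what could reach the eluate and absorb light. Triton absorbs near 275 nm, guanidine isothiocyanate absorbs strongly around 230 nm with a tail towards 260, and stray beads scatter light. Our blanks meet all of these and read near zero, so the reagents alone cannot supply the roughly 0.6 absorbance units behind 30 ng/µL.

Next we add what the blanks lack, namely milk. Fat and casein could coat the beads or travel with them. But washing the pellets removes most of the fat and soluble protein, Triton and proteinase K tackle the remainder, and the guanidine and ethanol washes strip the beads further. For protein to supply much of our signal, it would have to pull the ratio well below 1.8. Some binding loss is possible, but we have evidently recovered plenty. As a rough check, a 50 µL eluate would hold 1.5 µg, or about 250,000 cells' worth of DNA, which is plausible from a few millilitres of milk.

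Guanidine also protects RNA, and we have no RNase step, so some RNA may bind and count at 260 nm. This is particularly relevant to goat's milk, which contains shed cytoplasmic particles. A ratio of 1.8 fits mostly DNA but cannot exclude a sizeable RNA share. Even if half the signal were RNA, however, we would lose only about one PCR cycle and still have thousands of genome copies per microlitre. That would matter for preparing quantitative cow and goat mixtures, where we would use a DNA-specific dye, but hardly for identifying species.

So we can conclude that both milks gave reasonably clean preparations with similar nucleic acid concentrations and very probably ample DNA, taking 30 ng/µL as an upper estimate. We can proceed with about 1 to 2 µL per PCR, which will establish amplifiability and, with the extraction blanks included, check for contamination too slight for absorbance to detect.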